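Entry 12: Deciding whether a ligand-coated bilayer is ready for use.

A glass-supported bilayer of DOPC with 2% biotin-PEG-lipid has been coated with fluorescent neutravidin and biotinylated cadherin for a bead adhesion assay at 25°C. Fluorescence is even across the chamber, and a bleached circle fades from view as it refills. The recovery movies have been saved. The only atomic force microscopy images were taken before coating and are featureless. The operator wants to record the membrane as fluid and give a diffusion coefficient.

Complete recovery after bleaching shows that the label moves through connected fluid. Whether that fluid could also surround small gel patches depends on how close the lipid is to melting. Within several degrees of the melting range, attaching neutravidin can apparently induce gel domains too small to see by fluorescence. Such membranes need atomic force microscopy before and after coupling, along with a diffusion comparison against a fully fluid reference.

This membrane is DOPC, which melts near −17°C. The assay runs about forty degrees higher, so protein-induced gel is unlikely and the ordinary reading is sound. Proceed with the routine analysis.

1. Inspect the prebleach frames from several positions. Confirm that they are free of scratches, holes and bright adhering vesicles.

2. Subtract the camera background from each movie. Correct for fading during acquisition by using an unbleached region well away from the spot.

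3. Calculate the mobile fraction from the corrected intensities as R = (final − postbleach)/(prebleach − postbleach). Take the final value only after the curve has levelled off.

4. Measure the bleach radius w and the time t at which the intensity is halfway between its postbleach and final values. For a brief, uniform circular bleach, calculate D = 0.224w²/t. Micrometres and seconds give D in µm²/s.

5. Repeat for several spots and independently prepared bilayers. If an occasional chamber recovers poorly, check glass cleaning, vesicle fusion and protein aggregation.

6. With even fluorescence and R near one, record a fluid bilayer with mobile ligands. Give D and R with their spread, together with the composition, support and temperature.

The adhesion assay can then go ahead. There is no need to rescan the coated surface or prepare a composition series to assign its phase.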